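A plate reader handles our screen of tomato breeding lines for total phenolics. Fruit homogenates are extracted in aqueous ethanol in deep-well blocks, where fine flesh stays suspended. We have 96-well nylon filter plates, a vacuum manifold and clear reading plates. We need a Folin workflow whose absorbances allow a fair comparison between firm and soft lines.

Each well's signal is colour from solutes, plus colour generated by suspended flesh, plus scatter. Filtering or pelleting the extract removes both later terms, although only scatter is unwanted, and the lost colour may differ between lines. Filtering after colour formation should remove mainly scatter. Therefore, react resuspended extract in the block, draw it through a 0.22 μm filter plate and promptly read equal volumes at 760 nm, matching timing and treatment for standards and blanks. Support comes from limited juice work, so compare both orders on firm and soft lines.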